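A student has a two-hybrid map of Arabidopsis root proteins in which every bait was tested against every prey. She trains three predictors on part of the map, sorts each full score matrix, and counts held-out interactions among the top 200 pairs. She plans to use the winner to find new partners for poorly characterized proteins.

Self-pairs test positive far more often than pairs of different proteins, potentially tens of times as often.

**1. Why might her winner find few partners?**
It could win just by favoring homodimers, which lie on the matrix diagonal.

**2. Would fresh assays expose this?**
Overall confirmation rates would not, because real homodimers confirm.

**3. What should she do?**
She should count each list's self-pairs, remove self-pairs and training pairs from candidates and held-out positives, and recompute precision on a new top 200. Only a lead that survives shows better partner finding. Self-pairs need their own separate comparison.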